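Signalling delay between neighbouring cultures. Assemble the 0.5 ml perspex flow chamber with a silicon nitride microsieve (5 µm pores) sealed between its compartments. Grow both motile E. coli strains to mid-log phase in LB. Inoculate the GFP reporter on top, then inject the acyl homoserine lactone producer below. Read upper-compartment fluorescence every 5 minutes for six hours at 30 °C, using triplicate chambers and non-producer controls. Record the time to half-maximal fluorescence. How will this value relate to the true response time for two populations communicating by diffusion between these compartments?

A microsieve is a very thin membrane with straight, uniform pores, and it retains only cells too large to fit through them. E. coli is roughly 1 µm wide and 2 to 4 µm long, so it passes readily through 5 µm pores. Injection can push producers into the upper compartment immediately, and both strains can swim across within minutes, well before GFP has had time to be expressed and mature.

The recorded value will therefore describe a partly mixed culture. Producers among the reporters release signal right beside them, bypassing diffusion that takes roughly tens of minutes over one millimetre and hours over several. The half-maximal time will probably be shorter than the true value for separated populations, although loss of reporters downwards also distorts the curve, so no simple correction applies. Triplicates and non-producer controls will not expose the mixing.

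Use a sieve with pores of about 0.2 µm, and confirm separation by loading only the lower compartment and plating samples from the upper one after six hours.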